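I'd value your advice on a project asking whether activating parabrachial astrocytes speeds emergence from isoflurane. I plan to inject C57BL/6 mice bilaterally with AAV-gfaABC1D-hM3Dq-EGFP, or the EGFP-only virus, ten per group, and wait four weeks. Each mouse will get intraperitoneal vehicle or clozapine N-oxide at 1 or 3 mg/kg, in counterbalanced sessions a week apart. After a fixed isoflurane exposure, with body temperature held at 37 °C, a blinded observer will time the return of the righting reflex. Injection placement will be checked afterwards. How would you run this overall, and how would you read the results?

My first thought is what else the virus might reach. The gfaABC1D promoter strongly favours astrocytes, but can leak into neurons at high titre or with some capsids. Parabrachial neurons promote arousal, and the EGFP-only group cannot reveal this problem because it lacks the receptor. To explain faster emergence, though, enough neurons would need functional receptor to drive the circuit. With a moderate dose of an astrocyte-favouring capsid such as AAV5, I would expect only sparse leak. I would confirm that in a few pilot mice, staining for EGFP, NeuN and Sox9 or S100β, and repeat it during the placement checks.

Next I consider the drug. Clozapine N-oxide partly converts to clozapine, which could prolong sedation, especially at 3 mg/kg. The EGFP-only mice receive the same doses, so that effect is measured, along with those of the solvent, injection and surgery. Isoflurane can dampen astrocytic calcium signalling, which might shrink the response, but it washes out during the very period being timed. I see no reason to expect it to abolish strong Gq stimulation.

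I would run the study essentially as planned. I would inject about 30 minutes before stopping isoflurane, match the solvent across doses, and fix the anaesthetic concentration, duration, washout flow and time of day. I would place each mouse supine in the same way, time to all four paws down, and set the placement exclusions beforehand.

I would read the result from the virus-by-dose interaction, accounting for repeated measures. If the drug shortens righting time relative to vehicle in hM3Dq mice but not in controls, and expression is astrocytic, I would conclude that activating these astrocytes speeds emergence. Both doses might work equally if the response saturates. Similar shifts in both groups would indicate a drug effect, while a null result would need evidence of astrocyte activation before I trusted it.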